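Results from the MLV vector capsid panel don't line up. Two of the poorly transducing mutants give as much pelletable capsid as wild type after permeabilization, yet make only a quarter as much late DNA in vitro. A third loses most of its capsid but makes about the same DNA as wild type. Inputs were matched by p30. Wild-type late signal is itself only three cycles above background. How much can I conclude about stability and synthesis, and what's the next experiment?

You can conclude that pelletable capsid doesn't predict DNA yield in this assay, but not yet that stability and synthesis are uncoupled. Three cycles puts wild type only about eightfold above background, so a quarter of that is about one cycle above it. Those two mutants are probably low, but the size of the defect is unreliable. Wild type may also be so limited by the reaction conditions that the third mutant's defect is hidden.

Pelletable p30 is a blunt measure too, since it counts aggregates, immature particles and unopened virions along with functional cores. The first two mutants could be hyperstable, misassembled or short of RT. The third could have cores that survive the reaction but break during the spin, or a small intact fraction that makes all the DNA.

My next experiment would be to widen the window using wild type alone. Run reactions without dNTPs and with an RT inhibitor such as AZT triphosphate. If those sit above water, suspect plasmid carryover, and treat intact particles with DNase before washing them. If your mix lacks millimolar ribonucleotides, try 6.7 mM neutralized ATP or CTP with 3.3 mM MgCl₂, since even stable MLV cores can make little late DNA without them. Keep IP6 at 40 to 80 µM, as a large excess improves capsid recovery but inhibits synthesis. If yield stays low, cross 0.2, 1 and 2 mM of each dNTP with magnesium at half, equal to and 2 mM above total nucleotide, since long MLV products favor high dNTPs and little free magnesium. Aim for at least seven cycles over background.

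Then repeat the panel with three independent preps, measuring early, first-transfer and late DNA at 0, 2, 6 and 16 hours. Take pellet and supernatant p30 from the same reactions, with unpermeabilized and fully disrupted controls. Check genomic RNA, exogenous RT activity and Gag processing, because matching p30 matches none of those.

Low early DNA per genome would suggest an initiation defect or fewer competent cores, while normal early with low late points to elongation or strand transfer. If the third mutant still makes normal DNA, measure late products and integration in cells, where it may uncoat prematurely or fail after synthesis. That cellular time course is also your fallback if the window stays narrow.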